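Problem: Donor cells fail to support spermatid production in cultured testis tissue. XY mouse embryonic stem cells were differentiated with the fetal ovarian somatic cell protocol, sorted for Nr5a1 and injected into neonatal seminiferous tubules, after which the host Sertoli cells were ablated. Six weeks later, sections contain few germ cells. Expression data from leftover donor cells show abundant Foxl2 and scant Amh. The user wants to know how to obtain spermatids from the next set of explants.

Remedy: Correct the donor cells first, because that protocol yields ovarian-like cells even from XY lines. On day 4 of differentiation, inhibit WNT with 20 μM IWR1, retaining 20 ng/mL BMP4 and 2 ng/mL FGF9. Use 10% KnockOut Serum Replacement if possible. Although BMP promotes ovarian fate in embryos, it need not be removed for functional Sertoli-like cells to develop. Around day 8, sort Nr5a1-high, Sox9-high, PDGFRα-negative cells for injection. Functional evidence rests on one line, so check your donor-lined tubules for spermatids after five to seven weeks, without expecting mature sperm.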